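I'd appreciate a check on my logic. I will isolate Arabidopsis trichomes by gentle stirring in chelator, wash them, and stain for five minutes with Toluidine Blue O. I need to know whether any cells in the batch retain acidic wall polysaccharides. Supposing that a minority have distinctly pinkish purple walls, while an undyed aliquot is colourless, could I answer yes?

You are giving a reagent little time to enter intact material, which tends to hide some of its target. An antibiotic can similarly seem inactive against bacteria in implanted tubing, probably because tissue plugs keep it out. Stirred trichomes mostly remain faint at five minutes, probably because undamaged walls delay the dye, so counting positives or claiming pectin loss takes about an hour of staining.

To mislead you, though, that delay needs a conclusion that rests on the pale cells. Yours rests on the coloured ones. Slow entry may well conceal many positives, but revealing them could only add to a yes that you already have. Run the five-minute stain, and if you see those walls, report that at least some cells retain acidic polysaccharides.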